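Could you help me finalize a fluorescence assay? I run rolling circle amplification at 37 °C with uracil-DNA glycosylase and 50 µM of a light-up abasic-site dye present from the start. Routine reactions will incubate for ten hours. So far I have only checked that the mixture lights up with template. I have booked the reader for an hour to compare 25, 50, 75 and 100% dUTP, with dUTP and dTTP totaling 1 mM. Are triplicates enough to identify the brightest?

Fluorescence curves from these reactions cross: high dUTP fractions are ahead for around 100 minutes, whereas fractions under about 2% are brighter after long incubation. Your booking ends before the order changes, and your series omits the likely winner. More replicates would fix neither problem.

1. Book the reader for all ten hours.
2. Compare 0, 0.5, 1, 2, 10 and 100% dUTP. Your leading candidate is 1%, meaning 10 µM dUTP with 990 µM dTTP.
3. Read throughout, subtract the dUTP-free trace, and rank the ten-hour values. Look for low fractions still climbing as high ones level off.
4. If 0.5% wins, add 0.25 and 0.1%. Then spend your triplicates on the best fraction and those on either side.

Crowded dyes probably quench one another and weaken the duplex in which they glow best, although that explanation is unproven. The numbers also have narrow support, so use your traces to judge the advantage, and repeat the series if the template, enzyme, dye or nucleotide concentration changes.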